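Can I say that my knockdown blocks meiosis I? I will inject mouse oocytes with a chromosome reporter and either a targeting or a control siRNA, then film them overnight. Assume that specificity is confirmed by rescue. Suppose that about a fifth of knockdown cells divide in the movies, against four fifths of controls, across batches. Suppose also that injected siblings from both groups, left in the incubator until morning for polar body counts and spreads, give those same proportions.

Yes, with those results you can attribute the deficit to the knockdown.

An arrest deserves suspicion when the only evidence for it comes from movies, particularly if the filmed controls struggle too. Mouse germinal-vesicle oocytes carrying a transferred metaphase II spindle-chromosome complex illustrate why: most stop short of anaphase under confocal time-lapse, whereas the same manipulation produces no such block without filming.

Your morning counts already answer that concern. Those siblings would carry the reporter and siRNA, spend the night away from the microscope, and still show the entire deficit. Filming therefore cannot be required for it, whatever the molecular mechanism turns out to be.

Analyze the experiment in the ordinary way. Calculate the dividing fraction for each treatment in each batch, and report the difference between treatments with a confidence interval, treating batches as replicates. Show the incubator counts beside the movie counts, and use the recordings to identify the stage at which cells stop. Go ahead and write that the knockdown prevents most oocytes from completing meiosis I.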